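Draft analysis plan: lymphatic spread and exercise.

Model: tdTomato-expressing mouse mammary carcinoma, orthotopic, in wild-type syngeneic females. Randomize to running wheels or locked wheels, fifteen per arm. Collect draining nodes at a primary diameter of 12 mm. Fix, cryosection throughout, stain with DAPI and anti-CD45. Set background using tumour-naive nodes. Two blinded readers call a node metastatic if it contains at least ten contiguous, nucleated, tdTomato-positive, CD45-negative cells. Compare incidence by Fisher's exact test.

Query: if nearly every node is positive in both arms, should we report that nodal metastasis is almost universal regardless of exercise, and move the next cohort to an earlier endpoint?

Near-universal positivity could be real with a 12 mm primary, but I first want to know whether anything besides tumour cells could satisfy this definition. Autofluorescence should be handled by the naive nodes, and blinding limits reader bias. Immune rejection or silencing of tdTomato is possible in wild-type hosts, but would mainly hide metastases, so it cannot explain this result.

A draining node, though, receives weeks of protein, vesicles and debris from the tumour, and tdTomato can remain fluorescent after uptake. Macrophages carrying it should mostly be excluded by CD45. Lymphatic endothelial cells are a harder problem. They are nucleated and CD45-negative, they capture and retain lymph-borne material, and they form continuous sheets along the sinuses where early metastases also settle. Ten adjacent labelled lining cells could therefore meet the rule. Naive nodes have never received tdTomato, so they cannot set that background, and two readers could agree on the same mistake.

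The size threshold does remove isolated cells, and a bulky deposit with bright, diffuse cytoplasm would be convincing. My doubt concerns thin or punctate sinus-associated signal. If that drives the calls, an earlier endpoint might simply measure less protein drainage, while a real exercise effect on metastasis stays concealed.

I would not yet report universal metastasis or move the endpoint. I consider transferred fluorescence a credible risk, though I cannot say it would explain most positives. I would first stain existing or adjacent sections for pan-cytokeratin, verified on the primary tumour, together with LYVE-1, and rescore blind, requiring keratin-positive, LYVE-1-negative clusters with tumour morphology. If nearly all nodes remain positive, I would report high incidence in both arms at this tumour size, without claiming exercise has no effect, and sample the next cohort earlier.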